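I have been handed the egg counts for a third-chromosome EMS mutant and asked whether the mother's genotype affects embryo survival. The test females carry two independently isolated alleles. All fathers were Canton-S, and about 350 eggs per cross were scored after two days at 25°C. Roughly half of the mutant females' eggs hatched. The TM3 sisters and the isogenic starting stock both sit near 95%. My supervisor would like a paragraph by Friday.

A hatch count lumps together every way an egg can fail. That causes trouble when the inbred starting stock is itself subfertile, because its losses can resemble the mutant's in number while a balancer conceals them in the sisters. The sign would be controls that disagree. I would then stage timed embryos and compare genotypes with and without those stalled at the background's stage.

Here the starting stock hatches as well as the sisters, and both are healthy. There is no appreciable background loss to disentangle, and either control gives the same answer. The counts will do.

I will calculate one minus the unhatched fraction for each cross, check that replicate plates agree, and give the mutant's deficit against each control with a confidence interval. The shared wild-type fathers point to the mothers as the source of the difference, and the independent alleles make an unrelated EMS hit unlikely. Friday's paragraph will report a partial maternal effect that roughly halves hatching.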